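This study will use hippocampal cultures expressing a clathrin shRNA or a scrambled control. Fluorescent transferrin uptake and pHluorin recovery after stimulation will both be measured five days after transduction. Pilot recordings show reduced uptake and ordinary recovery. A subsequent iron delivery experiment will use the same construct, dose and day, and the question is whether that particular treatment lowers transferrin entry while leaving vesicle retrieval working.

The usual approach compares both readouts at one time, and its flaw appears when normal retrieval is taken as clathrin independence. Retrieval can persist with a quarter remaining, after uptake largely fails, yet collapse near an eighth, even when warm. Claiming independence requires plotting both against measured residual protein.

Our question concerns only one fixed treatment, so the usual comparison is appropriate. We will compare uptake and normalized initial decay slopes with scrambled controls, reporting confidence intervals. Because results differ among labs, we will check that retrieval is preserved in each culture batch.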